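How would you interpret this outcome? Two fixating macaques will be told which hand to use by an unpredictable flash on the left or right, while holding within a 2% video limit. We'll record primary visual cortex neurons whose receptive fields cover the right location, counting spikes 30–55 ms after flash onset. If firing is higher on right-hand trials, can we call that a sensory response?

Best answer: Brief post-cue selectivity under a stillness rule can be ambiguous, because the rule admits tiny movements that differ with the instruction. In parietal and premotor cortex, these probably produce some bursts that look sensory. That explanation needs time, however. The cue must be registered and a movement initiated before its consequences can reach the recorded cells.

Your window covers the first arrival of visual input in cortex. There isn't time for a flash-triggered hand movement to feed back there, and earlier fidgeting can't anticipate an unpredictable side. A flash inside the receptive field is also the textbook way to drive these neurons.

So yes, compare the counts as planned and report a visual response to the flash's location.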